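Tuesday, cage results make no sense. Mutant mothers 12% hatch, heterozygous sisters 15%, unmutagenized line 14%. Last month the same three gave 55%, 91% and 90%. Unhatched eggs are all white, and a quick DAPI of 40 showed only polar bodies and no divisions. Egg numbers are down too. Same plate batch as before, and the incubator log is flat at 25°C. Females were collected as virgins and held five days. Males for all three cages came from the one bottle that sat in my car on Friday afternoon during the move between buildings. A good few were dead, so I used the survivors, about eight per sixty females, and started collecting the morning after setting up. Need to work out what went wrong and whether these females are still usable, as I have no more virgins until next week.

My best bet is that the car heat-sterilised the males, and the females are fine. All three cages fell to the same level, the males are common to all three, and white eggs with polar bodies but no divisions look unfertilised. Heat that kills some males can easily leave the survivors sterile. Too little mating probably added to it, since eight males per sixty females is thin and I gave them only one night. Either would also explain the low egg numbers, because mating stimulates laying.

To check today, I'll dissect five or so control females in PBS and look for moving sperm in the seminal receptacle. Mostly empty receptacles would confirm the problem. Empty seminal vesicles or immotile sperm in the car males would point to heat, while plenty of motile sperm would favour too few matings. The fix is the same, so I needn't wait for the result.

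I'll remove all the old males and give each cage 20 to 30 wild-type males, three to seven days old, from a bottle that never went in the car. The heated ones may recover slowly or not at all, and I won't rely on flies emerging from that bottle either. The cages get fresh yeast paste daily and two full days at 25°C. Any females that already mated may be slower to remate, but the old males had the same genotype, so leftover sperm won't confuse the cross.

On Thursday I'll discard the first hour's plate to clear retained eggs, then line up 100 to 200 eggs per cage and score hatching 30 to 36 hours later. If both controls are back near 90%, I can trust the mutant figure, noting that the mothers are older than last month's. If they are improving but still low, I'll give them two more days. If they stay low despite stored sperm, I'll restart with next week's virgins, which I'll collect anyway. Today's numbers get excluded.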